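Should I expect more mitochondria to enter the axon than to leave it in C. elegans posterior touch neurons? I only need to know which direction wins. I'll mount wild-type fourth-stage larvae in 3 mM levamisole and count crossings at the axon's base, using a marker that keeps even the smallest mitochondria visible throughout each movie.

Missing faint mitochondria is the usual worry, but your marker takes care of that. There is also a drug present during measurement, and such additions can alter the process being followed. An antibody that labels a secreted protein, for instance, can trap it where it leaves the cell.

Levamisole does alter transport here, roughly doubling the moving fraction and reducing anterograde speed by about a quarter. To mislead you, though, it would have to change which direction predominates, and entries exceed exits about equally with the drug and with drug-free restraint.

Expect roughly two entries for each exit. Use your levamisole mounts as planned, tally the two directions for each animal, and report which is greater.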